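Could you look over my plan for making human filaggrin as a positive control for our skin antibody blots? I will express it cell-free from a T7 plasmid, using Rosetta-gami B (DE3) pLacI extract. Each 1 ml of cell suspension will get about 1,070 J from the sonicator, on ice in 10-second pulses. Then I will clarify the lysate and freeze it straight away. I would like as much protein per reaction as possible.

That energy over-sonicates the cells, and freezing directly leaves you with less yield than you could have. For any lysate given that dose, add a run-off step. Incubate the clarified lysate at 37°C for 1 hour, spin it at 12,000 RCF for 10 minutes at 4°C, and freeze the supernatant. This raises filaggrin yield, although it may not restore everything lost. Since you haven't started, you have a better option. Sonicate at about 540 J/ml and skip run-off, which gives the best filaggrin yield in your strain.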